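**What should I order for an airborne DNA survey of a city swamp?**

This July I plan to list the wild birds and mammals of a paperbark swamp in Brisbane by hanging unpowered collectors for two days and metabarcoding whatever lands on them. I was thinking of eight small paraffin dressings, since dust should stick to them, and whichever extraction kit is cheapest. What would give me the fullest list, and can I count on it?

**Best answer**

Order dry cotton gauze and DNeasy Blood & Tissue. In your conditions, that combination yields roughly double the taxa of smaller, differently mounted paraffin gauze, even when paraffin gets its best kit, Zymo Quick-DNA. Don't choose the kit on price. Zymo all but erases cotton's lead, and MagMAX can leave you without one identified wild species.

Hang sterile 7.5 × 7.5 cm squares on steel rings for your two days. Put out more than twelve if you can, since the list is still growing at a dozen. Extract each square whole. A one-hour lysis and two 50 µL elutions will serve, though they aren't proven optimal. Amplify separately with Mamm02, plus a human blocker, and V12S-U, as either alone loses about a third of the combined taxa.

Can you count on it? Not for a complete list, because some wildlife will still be missed. The advantage is known for two-day winter sampling in a Queensland urban wetland. Your swamp is a close match but another site, so hang a few dressings alongside as a pilot, and build the survey on cotton with Blood & Tissue.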